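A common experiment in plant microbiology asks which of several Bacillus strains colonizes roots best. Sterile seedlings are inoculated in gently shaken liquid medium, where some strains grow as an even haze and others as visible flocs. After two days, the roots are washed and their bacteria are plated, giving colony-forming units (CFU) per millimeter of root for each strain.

Measure how well each strain reaches a second root. Shake a colonized seedling beside a sterile one in fresh medium for 48 hours, then count the newcomer's bacteria. Ordinary counts can underrate floc formers because their thick biofilms shear off, and washing until the flocs vanish deepens the error. Give every root just two slow dips, photographing spare seedlings before and after. When the two rankings conflict and photographs show heavy losses, favor the second root's ranking. Support comes from one hydroponic Bacillus lineage, so check your own images.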